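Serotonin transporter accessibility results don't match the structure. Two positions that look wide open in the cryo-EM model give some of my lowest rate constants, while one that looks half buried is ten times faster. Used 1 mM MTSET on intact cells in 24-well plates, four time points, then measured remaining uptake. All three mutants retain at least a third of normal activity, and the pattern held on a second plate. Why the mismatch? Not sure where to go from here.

Most likely, the transporter in your cells spends its time in a different conformation from the model. MTSET rates also reflect charge and thiol ionization, so they needn't follow visible exposure. I'd check these in order:

1. The sites may be open in the wrong state or to the wrong side. MTSET barely crosses membranes, so cytoplasmic pathway positions need a membrane preparation with a binding readout. Compare labelling with cocaine (outward-open) and ibogaine (inward-open), washing thoroughly and including ligand-only controls. Acceleration is most telling, since protection can be steric.
2. Uptake may underreport labelling. Exposed positions often tolerate modification, and fast partial inhibition looks slow if fitted to zero. Refit with a free plateau.
3. Nearby positive charges may repel MTSET, or the local environment may suppress thiolate formation. Compare negative MTSES and neutral MMTS. A changed ranking with MTSES suggests electrostatics.

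Next, run eight concentrations from 1 µM to 3 mM for a fixed five minutes, using freshly dissolved MTSET. Include the parent construct, ideally C109A, to exclude the native reactive cysteine. An early plateau with substantial uptake remaining points to the second explanation, provided longer exposure doesn't deepen it. If it does, a slow conformational step may be capping the rate, so dividing by 1 mM understates the rate constant. In that case, compare the sites at concentrations low enough that the rate scales with MTSET.

If it stays ambiguous, pretreat with MTSET, label with MTSEA-biotin, and blot the streptavidin pulldown for SERT. Lost biotinylation with preserved uptake means the site reacted silently.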